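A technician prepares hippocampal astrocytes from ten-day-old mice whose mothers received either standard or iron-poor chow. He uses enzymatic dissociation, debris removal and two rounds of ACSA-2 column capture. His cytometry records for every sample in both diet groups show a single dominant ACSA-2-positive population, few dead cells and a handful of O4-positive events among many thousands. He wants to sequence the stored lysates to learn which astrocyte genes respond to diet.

Bulk expression data arise from all the cells in a lysate, so any cell that the magnet retains alongside astrocytes contributes reads.

**1. When does ACSA-2 capture need an extra step beforehand?**

It needs one when many O4-positive oligodendroglia end up in the captured fraction. This can happen in the forebrain of mice about a month old, where they may approach a third of recovered cells, probably through shared ATP1B2. One then removes them with anti-O4 beads and labels the flow-through with ACSA-2 beads.

**2. Which observation settles the matter for these samples?**

The records show only a handful of O4-positive events under either diet. Age alone would be a weaker guide, because evidence across ages and regions is sparse. Having measurements from both groups also shows that neither carries a sizeable oligodendroglial population that could imitate a dietary response.

**3. What should the technician do next?**

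He should make libraries from the existing lysates and perform the ordinary differential expression analysis between diets. His isolation can stay as it is for future litters.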